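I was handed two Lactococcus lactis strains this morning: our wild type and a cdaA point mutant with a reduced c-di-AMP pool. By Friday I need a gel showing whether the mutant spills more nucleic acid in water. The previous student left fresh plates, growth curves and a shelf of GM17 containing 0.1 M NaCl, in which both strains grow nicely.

That shelf is tempting, but GM17 and salt can each leave the mutant stable in water, even after washing. I could get matching lanes from strains that really differ. Presumably the last broth sets their turgor, though that is unmeasured.

So GM17 is for my starters only, static at 30°C. Today I'll make glucose-yeast extract broth without NaCl (per liter, 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4). Both strains go in at 1:100. Extra mutant tubes get 0.05, 0.1, 0.15 and 0.2 M NaCl, purely to show rescue.

When they reach OD600 0.5, I'll collect 1.5 mL each and wash with full-strength, then tenth-strength buffer (0.1 M potassium phosphate, 10 mM MgSO4, pH 6.5). I'll resuspend in 100 µL water, start a three-minute spin at 17,000 × g within a minute, and run 20 µL of supernatant on agarose.

I expect the unsalted mutant to be brightest. If everything is blank, I'll examine the washes and try another broth before calling them equally sturdy.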